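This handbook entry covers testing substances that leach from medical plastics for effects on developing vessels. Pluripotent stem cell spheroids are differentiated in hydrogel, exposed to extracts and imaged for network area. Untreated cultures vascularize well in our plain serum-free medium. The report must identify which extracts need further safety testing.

1. Test every extract in plain medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. These factors shift growth from internal assembly toward outward sprouting, even when final area barely changes.
2. Include extraction blanks for both media on each plate, because each effect needs its own baseline.
3. Flag damage in either medium. A substance can destroy vessels in one and spare them in the other, so healthy unsupplemented controls do not justify dropping the factors.
4. Repeat with independent differentiations, because this design is not validated for extracts.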